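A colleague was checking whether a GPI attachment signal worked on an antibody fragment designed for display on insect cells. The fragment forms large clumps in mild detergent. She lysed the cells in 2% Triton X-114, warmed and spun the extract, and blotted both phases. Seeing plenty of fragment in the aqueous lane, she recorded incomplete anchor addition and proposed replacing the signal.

The blot does not yet justify a new construct. Clumped protein can remain aqueous with its anchor attached, probably because the detergent cannot reach the lipid. The essential change is to unfold the sample before the first separation, while that material is still present.

She should mix lysate with an equal volume of 6 M guanidine hydrochloride and leave it for 45 minutes at room temperature. To each 240 µL, she should add 150 µL of 2% Triton X-114 and 1,000 µL of 0.1%, both in PBS.

Digesting now could produce a false negative, because roughly 0.5 M guanidine can stop the anchor-cleaving enzyme PIPLC. She should first separate at 37°C, keep only the roughly 50 µL detergent phase, and chill it with 550 µL of the 0.1% buffer. After 2.5 hours at room temperature with or without 8 U PIPLC, another separation will show whether the enzyme removes the fragment from detergent.

Support for this approach is limited to prion protein mutants. She should compare native and denatured partitioning herself and include a known anchored control.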